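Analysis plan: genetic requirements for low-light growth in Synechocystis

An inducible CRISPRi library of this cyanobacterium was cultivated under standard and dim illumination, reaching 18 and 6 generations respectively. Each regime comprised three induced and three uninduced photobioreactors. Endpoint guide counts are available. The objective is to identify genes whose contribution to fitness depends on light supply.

Diagnostic. Standard-light log2 fold changes will be plotted against dim-light values. Per-generation scaling will be accepted only if the smoothed trend is straight with slope three, because depletion that plateaus or starts late would otherwise create reproducible false interactions.

Correction. Failing that, counts will be expressed per million and sparse guides excluded. Strain doublings will be calculated as n = m + log2((x + 0.5)/b), where m denotes culture generations, x induced abundance and b the regime's mean uninduced abundance. One matrix covering all induced reactors will undergo limma's cyclic LOESS normalization, yielding n*. Induced counts alone will be replaced by b × 2^(n* − m), scaled to their original totals and rounded.

Testing. DESeq2 will fit ~ light * exposure. Exposure will be binary if the corrected slope approaches one, and generations of induction if it approaches three. Interactions must pass adjusted P < 0.05 against an effect threshold, set at lfcThreshold=1 for binary coding.

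Limitations. The correction lacks benchmarking and could remove a library-wide light response. We will check that interactions center on zero at every depletion level and retest leading strains separately.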